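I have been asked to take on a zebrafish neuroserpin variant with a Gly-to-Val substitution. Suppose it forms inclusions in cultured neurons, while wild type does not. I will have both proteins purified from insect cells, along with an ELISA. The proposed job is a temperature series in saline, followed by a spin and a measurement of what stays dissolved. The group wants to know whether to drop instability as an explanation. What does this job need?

Above all, I need to heat both proteins in 30% Ficoll as well as in plain buffer. With inclusions pointing to a defect, a match in saline would be poor grounds for dropping the idea. Arg378Cys C1-inhibitor made in yeast can pass that test and yet fall below wild type in Ficoll. That might reflect crowding, or it might be chemistry involving the new cysteine. My variant adds no cysteine and is a different serpin, so I cannot assume the effect. Still, checking costs less than a wrong dismissal.

I'll use 250 μg/ml protein in PBS with 0.1% polyethylene glycol, with or without the Ficoll, and allow two hours at each temperature. Since Ficoll slows pelleting and may alter the ELISA, I'll try matching its concentration across tubes before the 20-minute spin at 10,000 × g. Every mixture gets its own 4 °C reference.

If the curves separate only in Ficoll, I'll verify that on a native gel without claiming it explains the inclusions. If they never separate, I'll keep the variant under suspicion and move to activity and secretion assays.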